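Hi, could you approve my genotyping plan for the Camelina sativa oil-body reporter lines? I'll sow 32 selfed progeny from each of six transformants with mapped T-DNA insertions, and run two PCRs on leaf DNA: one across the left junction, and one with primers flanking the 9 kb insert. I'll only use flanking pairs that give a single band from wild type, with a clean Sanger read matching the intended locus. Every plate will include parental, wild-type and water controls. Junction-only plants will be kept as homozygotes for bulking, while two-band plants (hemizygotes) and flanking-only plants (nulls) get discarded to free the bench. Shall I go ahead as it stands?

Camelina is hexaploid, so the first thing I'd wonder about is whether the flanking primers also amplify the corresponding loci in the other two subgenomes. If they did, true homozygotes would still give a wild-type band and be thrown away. Does a clean read from wild type exclude that? In that DNA the primers have a perfectly matched target, which can outcompete a slightly mismatched homeolog and dominate the trace. In a homozygote, both target copies are interrupted by 9 kb and drop out of the competition. The homeolog then has the reagents to itself and could give a band of the same size. Your parent and wild type both retain an intact target, and water has no template, so no control tests this situation.

I would therefore keep the two-band plants until you have sequenced the flanking product from those plants themselves. Start with any family short of the roughly eight homozygotes expected among 32, and compare the reads with all three subgenomes at positions where they differ.

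A read matching the intended locus supports a true hemizygote, which can go. A read carrying a homeolog's bases marks a probable homozygote, which you want. In that case, redesign the primers with their 3' ends on distinguishing bases, and confirm that this plant loses the band while hemizygous siblings keep it. If all reads are on target and the family still has no homozygotes, suspect an abnormal insertion, perhaps a lethal deletion or rearrangement, and favor another line.

Go ahead with sowing, but discard nothing on two bands alone.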